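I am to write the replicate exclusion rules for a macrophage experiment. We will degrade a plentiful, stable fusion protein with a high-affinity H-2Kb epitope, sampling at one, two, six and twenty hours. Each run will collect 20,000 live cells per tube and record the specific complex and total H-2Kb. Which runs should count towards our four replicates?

Most people would worry about missing an early peak, but the two-hour sample covers that.

What bothers me is the obvious rule, keeping only runs with steady H-2Kb, since that benchmark is downstream of the treatment. A reference that doesn't behave as assumed distorts whatever is judged against it. In RNA sequencing, scaling every gene by library size leaves false trends, because many genes don't track library size proportionally.

My equivalent assumption is that one epitope can't budge the total. If it can, I would discard the strongest responses and average the weakest.

And it can, at least in one macrophage line. Surface class I is probably limited by peptide supply, so rapidly destroying a large store of good antigen can raise the presenting allotype.

I'll allow H-2Kb to rise, without requiring it, and never divide by it. Every run will include an H-2Db stain and parental cells, each with degrader and vehicle. A rise restricted to H-2Kb in expressing cells passes. A rise in parental cells gets flagged as an antigen-independent drug effect.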